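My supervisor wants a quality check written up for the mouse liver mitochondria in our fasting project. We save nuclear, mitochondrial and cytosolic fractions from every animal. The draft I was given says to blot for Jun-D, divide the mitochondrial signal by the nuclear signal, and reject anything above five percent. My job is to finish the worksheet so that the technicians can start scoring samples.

That ratio assumes all the Jun-D in the mitochondrial lane came from nuclei. Yet Jun-D and c-Jun are mitochondrial residents in some human cells, including the liver cancer line HepG2. I don't know whether mouse liver behaves likewise, but if it does, we would reject good samples. With no established mitochondrial share, I can't justify a different cutoff either.

I'll base the worksheet on the chromatin protein histone H3. The technicians will load 18 µg per fraction, keep the dye front on the gel, transfer to a 0.2 µm membrane, and probe for H3, VDAC1 and tubulin. A blot counts only if nuclear H3 is strong. Mitochondria pass with VDAC1 enrichment, weak tubulin and H3 that is at most barely visible after a long exposure. Definite H3 means another slow spin, or gentler homogenization next time.

To see how Jun-D behaves in our tissue, I'll probe it beside H3 in both fed and fasted samples. If it appears where H3 is absent, that will be no reason to fail the sample.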